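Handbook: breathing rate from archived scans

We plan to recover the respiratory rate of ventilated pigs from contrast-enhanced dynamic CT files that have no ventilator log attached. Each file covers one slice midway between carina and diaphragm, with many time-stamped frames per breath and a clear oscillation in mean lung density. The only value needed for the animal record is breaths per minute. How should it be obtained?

Density oscillates as air enters and leaves the lung, while tissue slides through the plane. In these pigs, cranial lung is denser, so sliding probably shrinks the swing. Labs differ on this, and anyone measuring swing size should check neighbouring slices. Here only timing matters, and the sliding repeats with each breath.

1. Plot density against time, because each cycle represents one breath.
2. Count complete cycles between the first and last troughs, to exclude partial breaths.
3. Divide by the minutes between those troughs, and record that rate as it stands.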